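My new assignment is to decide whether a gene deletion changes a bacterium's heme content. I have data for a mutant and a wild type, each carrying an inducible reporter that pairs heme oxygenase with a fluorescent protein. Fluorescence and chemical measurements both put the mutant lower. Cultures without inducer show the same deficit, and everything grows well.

Such data can arise from a true deficit, or from a heme-consuming reporter disturbing the two strains unequally. Promoters leak, so my uninduced cultures cannot separate these explanations, and the chemistry only describes cells that carry the reporter. The deletion alone might even raise heme. I will grow both strains with empty vector alongside the reporter cultures, measure heme chemically per biomass, and compare the mutant/wild-type ratios. Only the ratio without the reporter tells me what the deletion does. Until I have it, my claim covers reporter-carrying cells only.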